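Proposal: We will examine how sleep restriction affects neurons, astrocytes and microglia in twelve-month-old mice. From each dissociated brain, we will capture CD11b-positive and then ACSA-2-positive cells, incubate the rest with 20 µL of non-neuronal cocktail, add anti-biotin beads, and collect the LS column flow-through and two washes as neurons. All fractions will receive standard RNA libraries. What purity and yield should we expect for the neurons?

Review: Your last fraction gets its name by elimination. Such a fraction is only as pure as the labelling of everything else is complete, and its cell count includes whatever was missed. Your first two selections aren't aimed at endothelial cells or oligodendrocytes, so their removal rests on the cocktail. Any that escape will inflate the apparent neuronal yield and dilute neuronal reads, and unequal escape could pass for an effect of sleep loss.

I would promise no figure yet. Purity can be 90% or higher, but some laboratories retain many of these cells, and nobody knows why. Recovery ranges across protocols from some 24,000 cells to 450,000 or more.

Please add a pilot that measures RNA yield and compares Cldn5, Pecam1 and Olig2 with Map2. Where endothelium persists, include 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, treating that lightly supported dose as provisional. Where oligodendrocytes persist, try anti-O4 depletion before the cocktail. If neuronal RNA is under about 100 ng, switch all three fractions to the same low-input method.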